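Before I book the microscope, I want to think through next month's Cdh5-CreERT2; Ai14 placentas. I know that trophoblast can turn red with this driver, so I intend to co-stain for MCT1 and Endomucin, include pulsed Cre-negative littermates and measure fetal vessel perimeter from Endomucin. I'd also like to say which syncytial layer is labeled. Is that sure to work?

The two syncytial layers are very thin and pressed together, so my panel alone may not settle which one is red. That calls for MCT1 with MCT4, each at 1:200, on a confocal. My perimeter measurement is sound, since Endomucin identifies fetal vessels even when red trophoblast borders maternal blood, and the littermates will expose background or leak. With an E10.5 pulse and E12.5 harvest, I expect layer I labeled and layer II dark, though other schedules could differ. I'll keep the Endomucin outlines, add MCT4 on neighboring sections and book the confocal.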